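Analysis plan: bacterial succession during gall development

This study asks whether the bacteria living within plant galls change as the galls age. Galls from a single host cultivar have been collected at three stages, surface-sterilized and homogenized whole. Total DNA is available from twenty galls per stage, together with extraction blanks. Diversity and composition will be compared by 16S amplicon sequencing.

Whole-gall homogenates contain overwhelmingly plant DNA, so general primers would mainly recover organelle genes and leave bacteria undersampled.

We will therefore first sequence pilot libraries made with chloroplast-discriminating 799F/1193R, excluding the longer mitochondrial amplicon by size. Results elsewhere are mixed, from almost no host reads to over nine-tenths, so this tissue must be checked directly. Because gels cannot distinguish chloroplast from bacterial products, we will calculate f, bacterial reads over total reads.

If host reads are scarce, the protocol stands. Otherwise, the first PCR will include blockers against the rRNA genes of each organelle detected. These oligos will match the cultivar exactly, mismatch bacteria, melt above the primers and carry 3′ C3 spacers. Concentration, initially five- to tenfold over primer, will be optimized with annealing temperature, and size selection will continue. Dual blocking may raise f around twentyfold while still leaving a host majority.

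Three extracts will be sequenced blocked and unblocked, beside a blank. Since modest bias remains possible, we will examine taxon losses and apply weighted UniFrac and PERMANOVA at equal depth.

All stages will then share one protocol, with at least D/f filtered reads per gall, using the bacterial rarefaction plateau D and the lowest f.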